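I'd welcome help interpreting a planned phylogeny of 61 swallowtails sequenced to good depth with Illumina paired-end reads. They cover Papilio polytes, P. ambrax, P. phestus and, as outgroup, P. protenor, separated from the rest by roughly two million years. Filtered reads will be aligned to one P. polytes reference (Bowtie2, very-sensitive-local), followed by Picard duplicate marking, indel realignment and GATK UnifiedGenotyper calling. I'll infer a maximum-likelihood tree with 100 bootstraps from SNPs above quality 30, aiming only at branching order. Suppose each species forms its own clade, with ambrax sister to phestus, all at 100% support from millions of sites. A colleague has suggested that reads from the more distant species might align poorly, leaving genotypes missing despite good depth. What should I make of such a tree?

Take it as a well-supported estimate of the genome-wide branching order. Each species is monophyletic as sampled, and, rooted on P. protenor, P. ambrax and P. phestus form a pair that is sister to P. polytes.

Your colleague's effect is real, but to change this tree it would have to remove most of the informative sites or create false shared alleles on a large scale. A split of two million years suggests sequence divergence of roughly a few percent, or a few mismatches per 100 bases. Bowtie2 in very-sensitive-local mode handles that comfortably and can clip poorly matching ends. Losses will concentrate in repetitive, indel-rich and fast-evolving regions, especially in protenor, leaving abundant sequence that aligns in all four species.

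Maximum likelihood also treats a missing genotype as unknown, so ambrax and phestus are not drawn together merely by lacking calls at the same sites. Their grouping comes from alleles they share. Losing the most divergent reads and undercalling some non-reference alleles mainly shortens the branches of the more distant samples. That would matter for dating splits or comparing diversity, but you are asking only for branching order.

With millions of sites, 100% bootstrap support means the overall signal is stable, without implying that every locus shares that history. You can report the topology as it stands.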